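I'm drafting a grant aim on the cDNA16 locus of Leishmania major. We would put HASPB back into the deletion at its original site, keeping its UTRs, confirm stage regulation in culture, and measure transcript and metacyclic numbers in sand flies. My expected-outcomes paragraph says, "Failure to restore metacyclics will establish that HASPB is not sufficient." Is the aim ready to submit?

That sentence promises too much. Such a line can regulate HASPB properly in a flask and transcribe it in flies while showing no protein there. Budget for side-by-side immunofluorescence of day 12 midgut smears from your line, wild type, the deletion and an intact-locus add-back, with cell stages recorded.

Then write, "If only the intact locus rescues despite normal HASPB staining, HASPB is insufficient alone. If HASPB is undetectable and metacyclics are scarce, either faulty expression or stalled development could be responsible, and we will report sufficiency as unresolved."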